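**Hv1 currents in tumor monocytic suppressor cells are small but identifiable without tail reversal**

When patch-clamping Hv1 proton currents, one normally expects to establish identity through near-Nernstian tail reversal. However, monocytic myeloid-derived suppressor cells freshly sorted from mouse Lewis lung carcinoma have only about a third of the current density of their granulocytic counterparts at external pH 7.4, despite being larger. Their currents are often below 100 pA at best and too small for reliable tail measurements, though this is less certain. Even in granulocytic cells, reversal shifts only about 40 mV per pH unit instead of 59.

Residual leak is a possible but unproven explanation for the reversal problems, and proton depletion during the prepulse could also flatten the slope.

Monocytic cells withstand families of two-second steps to +100 mV but may tolerate prolonged repetition poorly. Repeated ramps work for drug application, although a survival advantage isn't established.

The following whole-cell approach works without tails.

1. Use sodium- and potassium-free solutions with 75 mM NMDG and 180 mM MES or HEPES, at pH 6.2 inside and 7.4 outside. Ramp from −60 to +150 mV over two seconds, every 10–15 seconds.
2. Fit a line to each sweep between −60 and −30 mV and subtract it throughout. Read the corrected current near +145 mV, averaging two or three sweeps.
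3. Switch the bath through pH 6.4, 6.2 and 5.7, then back. The current shrinks reversibly with acidification.
4. Measure thresholds with step families. Expect about −15 mV at pH 7.4, rising roughly 40 mV per unit of external acidification.
5. Apply the Hv1 inhibitor ClGBI at 200 µM during repeated ramps, and expect to lose about three quarters of the current. Apply it last, as washout in granulocytic cells can take over 30 sweeps. Block alone does not prove identity.

How well this carries over to other tumors, spleen, cultured or human cells, or other inhibitors and doses isn't established. Small cell size alone is no reason to abandon the usual approach. The smaller granulocytic cells give measurable reversals and withstand repeated long steps, so keep using steps and tails in cells that support them.

Before dropping tails, record a few of your own monocytic cells using short and 500 ms prepulses, with and without ClGBI. Look for clear, blocker-sensitive tails whose reversal follows external pH, without demanding the full Nernstian shift. If you cannot measure them reliably, don't reject the cells for that alone: identify the current by its pH-dependent gating and ClGBI block, and report selectivity as unmeasured.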